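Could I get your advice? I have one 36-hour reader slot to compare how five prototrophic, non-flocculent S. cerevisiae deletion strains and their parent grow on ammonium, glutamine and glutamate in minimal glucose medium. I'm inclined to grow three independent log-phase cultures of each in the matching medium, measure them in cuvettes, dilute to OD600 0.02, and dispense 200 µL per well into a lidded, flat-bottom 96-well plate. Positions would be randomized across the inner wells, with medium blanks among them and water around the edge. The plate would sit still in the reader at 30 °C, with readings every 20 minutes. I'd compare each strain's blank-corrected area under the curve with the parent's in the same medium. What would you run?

In a still plate your cells will sink, so the main question is whether the reader will see them fairly. Non-flocculent yeast dispensed into flat wells should settle as a fairly even layer, without the clumps or central pellet that make readings erratic. Settling and high density will bend the relationship between OD and biomass, so a 20% difference in area need not mean 20% fewer cells. It should still support a comparison with the parent in the same medium.

Oxygen will become scarce near the bottom, but these cells will mostly ferment the glucose. Later growth on the resulting ethanol may be limited, which matters little unless you are specifically after a respiratory phenotype. Water will also leave the wells, though the lid and water border should keep losses modest over 36 hours. Your scattered blanks should reveal fogging or drift, and randomization keeps position from tracking strain.

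The nitrogen sources could in principle blur into one another. Ammonium could reach neighbouring wells as ammonia, but ordinary minimal medium is acidic enough to make that negligible. Glutamine slowly becomes pyroglutamate and ammonium, yet I would expect only a small fraction to convert at 30 °C during growth, with parent and mutants equally exposed. Preculturing in the matching medium deals with nitrogen carried over in liquid or vacuoles, and prototrophy means there are no amino acid supplements to serve as alternative sources.

Area under the curve is sensitive to inoculum and lag, but log-phase cultures measured in cuvettes should start consistently, even though 0.02 is near the reader's floor. Your 54 cultures also fit the 60 inner wells, leaving two blanks per medium.

I would run it exactly as you describe.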